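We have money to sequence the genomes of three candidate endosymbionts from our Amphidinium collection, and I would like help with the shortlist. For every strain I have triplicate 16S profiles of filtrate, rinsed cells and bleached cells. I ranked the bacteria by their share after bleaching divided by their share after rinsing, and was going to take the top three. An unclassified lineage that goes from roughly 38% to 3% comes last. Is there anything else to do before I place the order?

Drop that ratio as your ranking and put the unclassified lineage back into consideration. A true endosymbiont can fall from about a third of reads to a few percent after bleaching, so your rule could discard the very genome you want. Bleach may harm DNA inside the alga, or the bacterium may have a plentiful stage outside it. Triplicates would faithfully repeat either effect.

Build the shortlist this way instead.

1. Select taxa enriched in rinsed cells over filtrate. Record them as closely associated with location unresolved, keeping both rinsed and bleached percentages.
2. Place them in a tree, and prioritize obligately intracellular groups such as chlamydiae.
3. Check by 18S sequencing that Amphidinium is the only available host.
4. Image the leading candidates by specific fluorescence in situ hybridization with an antisense control. Spend the money on those seen inside cells in orthogonal confocal views.

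Nobody can give you a correction for the ratio, because the evidence is sparse and the DNA damage unconfirmed. Your lineage could still be external, which imaging will reveal before you pay.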